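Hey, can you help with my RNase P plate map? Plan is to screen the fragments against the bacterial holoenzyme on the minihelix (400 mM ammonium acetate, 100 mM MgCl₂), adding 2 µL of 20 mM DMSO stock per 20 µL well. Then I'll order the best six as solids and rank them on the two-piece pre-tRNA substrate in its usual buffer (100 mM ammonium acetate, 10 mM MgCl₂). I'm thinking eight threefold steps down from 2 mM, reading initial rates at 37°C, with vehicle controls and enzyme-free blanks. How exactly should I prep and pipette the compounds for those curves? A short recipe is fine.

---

The obvious recipe copies the screen, with 2 µL of a DMSO dilution in each 20 µL well, giving 10% DMSO throughout. Enzyme tolerance will already be apparent from the screen, and your blanks should reveal compound fluorescence. What the screen can't tell you is how that solvent treats the second substrate.

A minihelix is a hairpin, here supported by very high salt and magnesium. The two-piece substrate relies on pairing between separate, dilute strands, with a quarter of the salt and a tenth of the magnesium. Adding 10% DMSO typically lowers duplex melting temperatures by several degrees, so at 37°C it could fray or separate those strands during your read. Vehicle controls would show the damage, but subtraction can't restore lost substrate. Without the sequences I can't be certain, though the risk seems substantial. Dropping to 1% DMSO would require 200 mM stocks, and since you're buying solids, it's easier to leave it out. Water alone may not dissolve all six, so I'd choose aqueous PEG 200, which I expect to be gentler at 5% final.

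Before dissolving everything, check that this vehicle gives a steady enzyme-free baseline and a cleavage rate close to that in plain buffer. Then make each fragment 20 mM in 50% PEG 200, adjusted to assay pH. Put 30 µL in the first tube and serially transfer 10 µL into 20 µL of the same vehicle seven times, pipetting slowly and mixing well. Confirm that the top dose stays clear in assay buffer, and omit any cloudy points.

Add 2 µL of each dilution to 14 µL of holoenzyme mix, equilibrate for ten minutes at 37°C, and start with 4 µL of prewarmed, annealed substrate. Use the same vehicle in controls and blanks. That gives you 2 mM down to about 0.9 µM, all in 5% PEG 200 with no DMSO.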